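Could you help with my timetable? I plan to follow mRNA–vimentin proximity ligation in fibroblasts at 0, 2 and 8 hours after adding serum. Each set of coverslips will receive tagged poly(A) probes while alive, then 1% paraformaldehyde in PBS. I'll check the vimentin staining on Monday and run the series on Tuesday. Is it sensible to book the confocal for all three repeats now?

Hold the booking, because Monday's check doesn't test Tuesday's measurement. Conditions that display a molecule perfectly well can still be poor for a reaction reporting its neighbours, and you only find out by running that reaction.

Your fixative is such a condition. It leaves vimentin looking normal but gives fewer RNA–vimentin puncta than methanol, perhaps owing to crosslinks. You could spend three repeats with too little signal to resolve a modest change.

Your hybridization is over before you fix, so let vimentin dictate the method: 10 minutes in cold methanol, then 2 in acetone. Probe signal shouldn't suffer detectably. Replace Monday's stain with two full ligation runs comparing this with paraformaldehyde, about 30 cells apiece, including untagged probes and depolymerized vimentin for each. Check probe volume and filament structure, pick the fixative with more specific puncta, and then book the series.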